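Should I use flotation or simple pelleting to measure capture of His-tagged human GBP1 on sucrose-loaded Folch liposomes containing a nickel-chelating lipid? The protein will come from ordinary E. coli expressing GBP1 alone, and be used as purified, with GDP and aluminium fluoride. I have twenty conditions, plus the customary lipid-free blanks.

Best answer: Pelleting becomes misleading when a protein can build something heavy without the membrane. Farnesylated GBP1 can do so beside Folch vesicles, making mostly free discs and stacks despite their anionic lipids. Not all labs agree, so check for that whenever you use the lipidated form.

Those polymers need farnesyl groups to bury in their cores, however. E. coli has no protein farnesyltransferase, and you aren't supplying one, so your protein has no such anchor. Its small activated complexes are far lighter than loaded vesicles, and the tag provides the attachment.

Choose pelleting, which is easier across twenty conditions. Run equal proportions of pellet and supernatant on a gel, and subtract your blanks as usual.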